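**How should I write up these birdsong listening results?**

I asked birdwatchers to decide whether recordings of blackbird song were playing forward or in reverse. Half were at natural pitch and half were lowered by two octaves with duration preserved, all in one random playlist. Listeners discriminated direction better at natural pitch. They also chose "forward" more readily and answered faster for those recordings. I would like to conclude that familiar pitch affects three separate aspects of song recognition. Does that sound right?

Report the discrimination result, but hold back on the other two. Your listeners were effectively asked whether a song sounded normal, and a blackbird lowered by two octaves sounds abnormal in either direction. In a mixed playlist, natural pitch may pull answers toward "forward". Jumping between registers may also slow people, especially on the unfamiliar sounds. State in your write-up that the bias and timing differences could have these causes.

I am reasoning from upright and inverted talking faces, where separating the conditions appears to shrink bias and speed differences while leaving the sensitivity difference intact. Even there the mechanisms are uncertain, and the extension to birdsong is untested, so run this control.

1. Make one natural-pitch block and one lowered-pitch block, separated by a pause. Have half your listeners begin with each. This is the essential change, since pitch then no longer varies from one answer to the next.
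2. Fill each block with equal numbers of forward and reversed songs in unpredictable order.
3. Use identical excerpts at both pitches, and note any obvious direction cues, such as trailing echoes.
4. Allow an answer only once the sound has finished, so that listening time is matched.
5. For every listener and pitch, calculate how often forward songs (H) and reversed songs (F) were called "forward", as proportions. Apply the inverse cumulative normal, z, to obtain d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Analyze latencies on a log scale.
6. Compare the pitches and see whether the starting block matters. Check each c against zero as well, because an overall "forward" preference, shown by negative c, can outlast blocking.

Ideally, assign new listeners at random to this version or your original, keeping trial counts and exclusion rules the same, and test the design-by-pitch interaction. Finding significance in one version but not the other is insufficient. If the bias and latency gaps persist in blocks, you will have much better grounds for linking them to song recognition.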